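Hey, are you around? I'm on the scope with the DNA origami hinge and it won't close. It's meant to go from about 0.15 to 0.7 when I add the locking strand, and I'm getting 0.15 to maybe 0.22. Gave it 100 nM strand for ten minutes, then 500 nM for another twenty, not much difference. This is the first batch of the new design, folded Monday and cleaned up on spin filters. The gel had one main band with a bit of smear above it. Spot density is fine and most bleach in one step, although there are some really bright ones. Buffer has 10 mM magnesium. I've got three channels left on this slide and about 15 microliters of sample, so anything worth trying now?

Yes, try more magnesium in the channel you're already on. Flow in imaging buffer with 25 mM magnesium and 500 nM locking strand, and give it ten minutes. Closing pushes two charged arms together, and 10 mM may not screen them enough. If it helps partly, try 40 mM, watching for sticking.

If nothing changes, the surface may be holding it open. Incubate 3 microliters of sample with 1 micromolar strand in 20 mM magnesium for 30 minutes at 37 °C, then dilute as usual and load a fresh channel. Start that tube now. If only that closes, it's the surface or slow strand binding.

Meanwhile, look at your histogram without the very bright spots, which are probably aggregates. A few molecules at 0.7 means some hinges work and the rest are blocked or misfolded. Everything shifting to 0.22 suggests the strand binds but doesn't latch, or the dyes are misplaced.

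If both tests fail, save the other two channels and the sample. Check the locking strand against both binding sites and the dye positions in the design file, and confirm those staples went into the fold. Then refold with the lock included and gel purify, since spin filters can leave staples behind. If that still reads low, suspect the design.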